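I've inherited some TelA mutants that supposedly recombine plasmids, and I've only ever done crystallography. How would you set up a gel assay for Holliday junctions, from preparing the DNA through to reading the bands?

I'd react plasmids with TelA, cut with a restriction enzyme, and look for a slow, X-shaped species that disappears with T7 endonuclease I. Start with a roughly 3 kb plasmid carrying the replicated telomere site that TelA recognises, and choose a single cutter that leaves the site well off centre. Grow it at 30 °C in a strain such as SURE, since palindromes delete easily, and check that the insert is intact and the prep mostly supercoiled.

Use the previous owner's conditions if you have them. Otherwise, try 400 ng DNA in 20 µl of 25 mM HEPES pH 7.6, 50 mM potassium glutamate, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/ml BSA, with 25 to 500 nM TelA for 30 minutes at 30 °C. Include no protein, wild type and a plasmid lacking the site. Stop with 0.5% SDS and 0.2 mg/ml proteinase K for 30 minutes at 37 °C, because TelA attaches covalently to DNA. Phenol extract, ethanol precipitate and restriction digest. Skip heat inactivation and keep magnesium present afterwards, as junctions can branch migrate off the ends.

Split each sample and give half 1 to 2 units of T7 endo I for 5 to 10 minutes at 30 °C. Stop with SDS loading dye, run on 0.8% agarose at about 3 V/cm in the cold, and stain afterwards.

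If the site lies 1 kb from an end, unreacted DNA runs at 3 kb and normal hairpin products at 2 and 1 kb. A junction contains 6 kb of DNA and runs well above the substrate. Cutting two strands converts it to 3 kb products, or 4 and 2 kb, depending on arm arrangement and cleavage direction. Those last two without T7 suggest completed recombination between oppositely aligned sites.

With hyperactive mutants, though, expect mainly single arms of 2 and 1 kb even after a mild digest, as if T7 cut all four strands. The site's symmetry or overdigestion may be responsible, so titrate the nuclease if you need the larger products. Single arms mimic hairpins, so check that they appear as T7 removes the slow band, and that T7 leaves your linearised no-protein control intact. An alkaline gel helps here, since hairpins run at twice their length.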